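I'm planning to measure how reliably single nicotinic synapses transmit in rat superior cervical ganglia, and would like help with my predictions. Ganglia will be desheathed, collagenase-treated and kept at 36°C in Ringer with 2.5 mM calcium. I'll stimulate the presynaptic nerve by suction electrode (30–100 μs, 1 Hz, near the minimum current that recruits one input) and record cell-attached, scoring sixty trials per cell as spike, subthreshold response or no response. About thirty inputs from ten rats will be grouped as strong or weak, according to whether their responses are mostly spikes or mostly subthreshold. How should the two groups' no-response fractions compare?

If every shock fired the axon, blanks would mainly reflect release failure. On a rough Poisson model, a synapse averaging one quantum fails on 37% of trials, one averaging three fails on 5%, and one averaging five fails on under 1%. Strong inputs releasing tens of quanta should essentially never fail, and in 2.5 mM calcium many weak ones will rarely do so.

But will every shock fire the axon? Near threshold, excitation is probabilistic, and slight drift in electrode fit or excitability can turn a reliable stimulus into one that often misses. A missed axon and a failed release look identical in your recording. Even a 10% miss rate would exceed the release failures of all but the weakest synapses. Both groups share this problem, but its size depends on where you set the current for each input, so it adds scatter that can bury a small difference among thirty inputs.

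To separate the causes, raise the current slightly while staying below the next input's threshold. Blanks that disappear were stimulation failures. Those persisting across a range of currents are candidates for release failure or undetectably small responses. Also report spike probability among trials that gave a response.

As planned, expect blanks in both groups, with variable, overlapping fractions and perhaps an excess among weak inputs. You cannot read those fractions as synaptic reliability until the stimulus is securely above threshold.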